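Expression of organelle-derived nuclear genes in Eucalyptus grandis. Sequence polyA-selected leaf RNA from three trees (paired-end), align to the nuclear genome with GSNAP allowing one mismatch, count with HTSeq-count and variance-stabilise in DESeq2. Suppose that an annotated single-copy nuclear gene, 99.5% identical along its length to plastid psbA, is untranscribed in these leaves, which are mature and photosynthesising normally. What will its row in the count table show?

I start with the RNA. The nuclear copy contributes nothing, but a mature leaf is full of chloroplasts, and psbA is among their most abundant messages. PolyA selection should leave most of it behind. However, some sticks to the beads nonspecifically, and some is captured because plastids add A-rich tails during RNA degradation. Could that remainder be negligible? With so much starting material, even hundredfold depletion would leave plenty to become cDNA.

Next I ask where those reads go. The reference lacks the plastid genome, so their best available match is the nuclear copy. Would the mismatch limit stop them? At 0.5% divergence, a 100-base read averages half a mismatch, so roughly 90% have one or none, and most pairs survive. HTSeq-count would discard multimappers, but this gene is single-copy and its true competitor is absent, so the reads count as unique. DESeq2 then merely rescales them.

I expect substantial counts in all three trees, quite possibly resembling a highly expressed gene, although they come from plastid RNA. I would realign with both organelle genomes included and accept nuclear expression only from reads carrying the nuclear copy's distinguishing bases.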